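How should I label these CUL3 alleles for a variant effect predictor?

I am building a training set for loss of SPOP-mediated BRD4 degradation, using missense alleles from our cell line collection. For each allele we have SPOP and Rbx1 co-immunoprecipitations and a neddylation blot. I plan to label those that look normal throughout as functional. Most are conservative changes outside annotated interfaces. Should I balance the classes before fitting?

A cullin can bind both partners and be neddylated while its adaptor captures substrate poorly. Your labels therefore describe assembly, and balancing cannot turn them into degradation labels.

Mark those alleles unresolved. With each one present, measure BRD4 per immunoprecipitated SPOP against matched wild type, using a short proteasome block to level the inputs. Check also that depleting CUL3 or SPOP raises BRD4 in carrier lines as it does in wild-type lines. Assign "functional" when both agree. Do not simply relabel them all defective, because the precedent is a single variant.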